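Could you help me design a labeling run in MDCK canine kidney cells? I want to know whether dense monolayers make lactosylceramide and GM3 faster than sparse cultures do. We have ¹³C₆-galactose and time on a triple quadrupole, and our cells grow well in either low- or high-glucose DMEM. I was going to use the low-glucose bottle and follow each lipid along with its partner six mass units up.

Add a partner twelve units up before you run anything. Both lipids contain two hexoses, and both positions can take label. In human skin fibroblasts the doubly labeled form dominates, so that watching M+6 alone loses more than two thirds of the labeled molecules. The split may differ in MDCK cells, but covering it is cheap. Program singly charged precursors at +6.02 and +12.04, and add the two signals together.

Less glucose sounds as though it should help the tracer, yet in fibroblasts it may reduce labeling. Let a small pilot choose your bottle. Prepare two media that differ only in having 5 or 25 mM glucose, each with 2.5 mM ¹³C₆-galactose. Label three equally seeded wells in each for 24 hours. Then determine the labeled amount per milligram of protein and the share of each lipid that is labeled.

Should both drop at 5 mM, run the density experiment at 25 mM. Should neither drop, with enough protein left to extract, keep your low-glucose plan. If they part ways, choose the medium with the greater labeled amount, since you are asking how much lipid gets made.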